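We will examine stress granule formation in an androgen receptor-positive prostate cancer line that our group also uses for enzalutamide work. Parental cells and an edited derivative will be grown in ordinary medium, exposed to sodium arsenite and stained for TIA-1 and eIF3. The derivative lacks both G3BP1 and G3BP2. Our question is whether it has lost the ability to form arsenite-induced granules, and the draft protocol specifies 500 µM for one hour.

We will retain the conventional dose. Strong arsenite is misleading when the target only hastens assembly, as the androgen receptor does under pathway inhibition. That question requires enzalutamide, about 20 µM arsenite and early fixation. Here the deleted proteins are essential nucleators, and strong arsenite does not bypass their combined absence.

Both lines will therefore receive 500 µM arsenite or vehicle for 60 minutes. We will score granule-positive cells blind across independent cultures. Abundant granules in parental cells, with background levels in the derivative, will indicate loss of assembly.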